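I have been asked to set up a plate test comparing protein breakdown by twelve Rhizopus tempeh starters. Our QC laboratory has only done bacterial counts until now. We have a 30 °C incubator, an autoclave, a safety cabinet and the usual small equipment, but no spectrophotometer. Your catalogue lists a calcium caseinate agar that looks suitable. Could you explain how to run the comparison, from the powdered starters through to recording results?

Calcium caseinate agar is suitable, as protein breakdown shows as clearing that you can measure with a ruler. I would spot equal spore numbers onto separate plates, grow them briefly and refrigerate before reading. Rhizopus can cover a plate within two days, hiding its clearing, and cold halts growth while secreted enzyme keeps working slowly. Try two starters first to settle the timing and see whether this suits Rhizopus: colonies should stop while clearing widens.

In the cabinet, shake 1 g of each powder in 9 mL of sterile saline with 0.05% Tween 80. Streak onto potato dextrose agar containing 100 mg/L chloramphenicol, since bacteria in starters can also digest casein. Subculture typical growth onto slopes and incubate for five to seven days at 30 °C. Wash off the spores with the same diluent, filter through sterile gauze and adjust to about 100,000 per mL using a haemocytometer. Without one, refrigerate the suspensions while you do plate counts on dichloran rose bengal chloramphenicol agar, then dilute to match.

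Prepare the caseinate agar according to the label, swirling to distribute any precipitate as you pour 20 mL per 90 mm plate. Dry the surfaces, place 5 µL of suspension in the centre and let it soak in. Use three plates per starter, plus an uninoculated plate and Bacillus subtilis as a positive control. Incubate at 30 °C in a loosely closed box, apart from your bacterial counts, and inspect at about 16, 20 and 24 hours, and 40 if needed. While the fastest colony still has plenty of free agar, mark the colony edges, bag all the plates and hold them at 4 °C for seven days.

View the closed plates from underneath against a dark background. Record colony and clearing diameters in two directions, the halo width (half their difference), and whether clearing is faint or complete. Clearing only beneath the colony still counts. If edges are indistinct, flood with 5% acetic acid at the final reading to whiten undigested casein. Compare means and ranges using one schedule for all twelve, repeat on another day, and group the starters as weak, moderate or strong. The grouping is rough, as refrigeration may favour enzymes that work well in the cold.

If growth still outruns the clearing, inoculate tubes of the same agar and compare the depth cleared after three to five days at 30 °C.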